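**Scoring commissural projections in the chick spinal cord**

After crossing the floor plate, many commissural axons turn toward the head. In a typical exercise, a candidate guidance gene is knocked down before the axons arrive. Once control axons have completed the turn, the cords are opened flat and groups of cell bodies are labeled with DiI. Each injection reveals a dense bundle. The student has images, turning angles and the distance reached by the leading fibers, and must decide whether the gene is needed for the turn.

The decision requires a measure of how much of the bundle gets through. Guidance failure often stops many axons at a turn while the rest continue correctly. Those that continue supply a normal angle and distance, but the bundle thins.

On coded images, locate the floor plate exit anatomically. Measure the bundle's width at this turn (W1) and its greatest width beyond it (W2), each perpendicular to the fibers. Fix edge rules and the search distance on controls beforehand. Calculate W2/W1 for every well-filled bundle, however far its leaders extend. Enter zero when axons arrive but none pass, and tally bundles that never arrive separately. Average within embryos and compare with matched controls.

A lower ratio suggests partial stalling, particularly if endings cluster at the exit. Inspect both widths, because spreading at the turn also lowers the ratio, while spreading afterward can conceal a stall.

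The ratio is not the fraction of axons passing, and it is unsuitable for sparse or branching projections. Its support comes from one turn in the frog optic tract, so first confirm that chick controls give consistent values.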